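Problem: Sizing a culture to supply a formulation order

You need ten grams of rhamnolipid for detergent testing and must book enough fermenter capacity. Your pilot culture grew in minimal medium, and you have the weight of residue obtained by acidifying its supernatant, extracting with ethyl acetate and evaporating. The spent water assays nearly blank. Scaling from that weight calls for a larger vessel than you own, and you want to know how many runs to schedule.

Check extraction losses before booking. Blank water can conceal substantial product caught in the scum between the layers, and extracting that water again won't retrieve it. Either too much or too little acid thickens the scum.

Repeat the pilot extraction at pH 3.0, raising the pH with NaOH if you overshoot. Assay the original supernatant and the solvent by HPLC, multiply by their measured volumes, and divide the solvent's rhamnolipid mass by the original mass. The optimum is only roughly known, so try pH 2–5 if scum persists. Schedule runs from the best-recovering condition.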